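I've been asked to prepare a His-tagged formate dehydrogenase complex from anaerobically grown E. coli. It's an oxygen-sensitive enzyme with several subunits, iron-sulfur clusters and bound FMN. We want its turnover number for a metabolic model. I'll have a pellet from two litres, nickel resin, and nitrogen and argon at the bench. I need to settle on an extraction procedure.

A turnover number divides activity by the enzyme present, and my column will collect tagged molecules whether they work or not. Wherever that is true, injury during preparation can masquerade as an intrinsically slow catalyst. Our model would inherit a rate that is too low.

My first impulse is detergent in a stoppered vial. But I recall that a four-subunit [FeFe]-hydrogenase comes through B-PER lysis purifiable and almost dead, while sonication with DTT and FMN gives tens of times more activity. Nitrogen-saturated buffers and argon flushing are protection enough to recover it active, so fear of air alone shouldn't decide this for me.

My complex also has many parts and redox cofactors. Still, the hydrogenase's loss is unexplained, and some simpler hydrogenases tolerate detergent, so I have grounds only for a check.

I'll halve the pellet and give each portion 10 mL of nitrogen-saturated lysis solution with 1 mM DTT and 2 mM FMN, under argon. One gets detergent. The other, my provisional default, gets sonication at 20% amplitude in 5-second bursts, below 10 °C, until no more protein is released. Formate-dependent activity per milligram, in both extracts and both eluates, should reveal any penalty. Fresh dithionite reportedly helps certain hydrogenases, so I'll test it separately after checking the resin. I'll scale up whichever procedure gives the highest specific activity.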